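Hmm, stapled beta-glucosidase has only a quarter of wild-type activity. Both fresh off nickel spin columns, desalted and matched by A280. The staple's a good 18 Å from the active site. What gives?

My first suspicion is that the stapled sample contains less enzyme than its A280 suggests. Stapled variants often express worse, and nickel spin eluates then carry proportionally more host protein and nucleic acid. If you used amber suppression with an N-terminal tag, truncated protein counts towards the reading too.

Run equal A280 loads on a reducing gel, with wild type also at half and quarter loads. If the full-length stapled band matches the quarter load, that's your answer. An A260/A280 well above 0.7 also suggests nucleic acid. Normalise rates to that band for now, and next time load more lysate per column and wash with 30 to 40 mM imidazole.

The same gel will reveal the next suspect, crosslinking between molecules, as bands at twice the subunit mass or above. Remove those by size exclusion, using wild type to locate the native peak, and keep the protein around 10 µM during stapling. If they recur and your staple uses chloroacetamido-, acrylamido- or vinylsulfonamido-phenylalanine, the His tag or nickel step may be contributing, so try an untagged construct purified by ion exchange before moving the staple.

If equally clean preps still differ, the mutations or staple may be disturbing folding or motion, which can happen from 18 Å away. Compare substrate curves for wild type, stapled enzyme and an unstapled version mutated at the same sites. A slow unstapled control calls for new positions, while a normal one suggests trying a longer linker. Check warmer assay temperatures too, since a rigidified enzyme may catch up there.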